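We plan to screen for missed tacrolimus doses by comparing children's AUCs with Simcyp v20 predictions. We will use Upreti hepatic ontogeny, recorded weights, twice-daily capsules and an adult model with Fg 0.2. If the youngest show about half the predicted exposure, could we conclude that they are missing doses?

**Best answer:** You are leaving just one explanation free, so it will collect the errors of everything held fixed. Energy curves fitted to simulations suffer similarly: set the permitted noise too low, and the fit invents bumps to explain the remainder.

Here the fixed item is intestinal metabolism. Understate it, and fully adherent children will appear to skip medicine, so that conclusion would be unsafe.

In v20, Upreti has no intestinal ontogeny by default, unlike Salem, whose gut matures. Default Upreti can overpredict tacrolimus AUC about twofold, particularly in younger children. The evidence is sparse and other groups' findings are mixed, so check using children with witnessed dosing. Keep the liver fixed, enter maturing, flat and Upreti gut curves separately, and see which minimises error and its age trend before flagging anyone.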